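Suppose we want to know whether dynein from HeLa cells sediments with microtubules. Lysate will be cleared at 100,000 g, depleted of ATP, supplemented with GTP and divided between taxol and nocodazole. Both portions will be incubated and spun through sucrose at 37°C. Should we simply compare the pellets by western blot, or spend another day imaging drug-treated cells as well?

The familiar worry, that cold will dismantle the polymer, is met by keeping incubation and spin warm. A subtler issue is that everything in a pellet will be credited to one structure. That overstates the amount whenever something else brings the same protein down. An assembly-defective form of the structural protein Gag, for instance, can pellet without making virus-like particles, probably on membrane fragments.

Such an error needs a second carrier. Cells extracted on the dish have one: nocodazole lowers their residual tubulin yet raises dynein, apparently by sending it to the retained nuclear envelope. Here, however, the clearing spin discards nuclei before either drug is added, so no envelope can collect dynein or reach the final pellet.

Take the first course. Load equal proportions of each pellet and supernatant, probe for tubulin and dynein, and read dynein enrichment in the taxol pellet over the nocodazole pellet as evidence of microtubule association.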